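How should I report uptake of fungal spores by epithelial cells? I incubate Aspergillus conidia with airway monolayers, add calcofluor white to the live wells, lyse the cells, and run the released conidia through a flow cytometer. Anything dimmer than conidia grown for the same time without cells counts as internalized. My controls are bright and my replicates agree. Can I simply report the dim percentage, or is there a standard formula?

You cannot yet call that percentage uptake. Conidia cultured with epithelial cells can stain weakly while still outside them. The cells suppress conidial metabolism within a few hours without engulfing anything. Stalled germination probably leaves less wall carbohydrate to stain, though that explanation is unproven. Serum weakens staining too.

Your controls never met epithelial cells, so matching their incubation time does not help, and any formula built on them inherits the error. Most conidia can read as internal when almost none are.

Measure their position instead:

1. Label all conidia before infection, and keep serum conditions constant. Calcofluor is fine here, since it only has to locate them.
2. At each time point, fix the cells and label their membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Collect confocal z-stacks through the whole cell volume. In a single plane, a conidium resting on top can look enclosed.
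4. Inspect orthogonal or three-dimensional views, and call a conidium internal only if it lies fully within the cell boundary.
5. Score 100–200 cell-associated conidia per well, with three wells in each of three independent experiments.
6. Report 100 × internal / (internal + surface-bound). This is not a percentage of the inoculum, because washing removes many conidia.
7. Include macrophages as a positive control, expecting roughly 70% uptake or more within an hour.

To keep using flow, you need separate populations, bright staining of visibly external conidia in coculture, and agreement with parallel stacks, including an early time with negligible uptake. The evidence for this artifact is narrow, and its size may depend on your cells, isolate, and gating, so let that comparison decide.

If you add an uptake inhibitor as a control, first test it on conidia alone with a metabolic dye such as FUN-1. Cytochalasin D, for example, can suppress the fungus directly.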